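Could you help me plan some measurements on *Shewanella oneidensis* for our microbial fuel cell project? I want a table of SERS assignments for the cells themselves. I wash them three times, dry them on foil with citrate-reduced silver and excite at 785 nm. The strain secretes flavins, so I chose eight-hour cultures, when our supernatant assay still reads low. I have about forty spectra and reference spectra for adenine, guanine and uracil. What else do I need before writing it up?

Add riboflavin and flavin mononucleotide standards, and sample more than one age. Drying with colloid appears to release cell contents, so washing and a low supernatant reading do not exclude flavins. Pyocyanin in *Pseudomonas aeruginosa* can dominate washed-cell spectra in late exponential phase, then fade while the broth is strongly coloured. That evidence is limited, and your organism may behave differently.

First, inoculate at a fixed density and harvest in early exponential, late exponential and stationary phase, assaying the supernatant each time.

Second, set every sample to optical density 0.3 and check by plating, since scaling spectra cannot correct density effects.

Third, wash the cells from 1 mL three times, add 80 µL of colloid, dry 10 µL drops for 90–180 minutes and average around the ring.

Fourth, match complete patterns against both sets of standards. Run colloid, medium, filtered final wash and undried cell–colloid supernatant as controls. Bands unique to dried cells support release.

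Repeat in triplicate on three days, and state the growth phase beside each assignment.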